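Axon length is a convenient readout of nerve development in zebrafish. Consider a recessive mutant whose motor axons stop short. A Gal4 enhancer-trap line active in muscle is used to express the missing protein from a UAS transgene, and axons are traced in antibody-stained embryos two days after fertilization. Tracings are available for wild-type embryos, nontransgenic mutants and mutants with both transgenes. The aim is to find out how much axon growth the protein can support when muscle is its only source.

The estimate needs one more group, namely mutants carrying the Gal4 insertion without the rescue transgene. An enhancer trap can damage the gene it lands in, and losing one copy may matter in a mutant even though ordinary carriers look healthy. If the insertion shortens axons further, real recovery may only bring them back to the nontransgenic mutant length. If it lengthens them, it imitates rescue.

Look up the insertion site and whether homozygotes survive. Then raise sibling mutants with one copy of the driver, with and without the UAS transgene, and call their mean lengths R and D respectively. Report the growth gained, R − D, with a confidence interval. With W as the wild-type mean, the fraction recovered is (R − D)/(W − D). A partial gain may include reversal of harm from the driver, so it does not prove repair of the original defect.

Whether this particular line has any effect must be measured. Compare D with nontransgenic mutants, and accept the simpler baseline if they agree within a narrow interval.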